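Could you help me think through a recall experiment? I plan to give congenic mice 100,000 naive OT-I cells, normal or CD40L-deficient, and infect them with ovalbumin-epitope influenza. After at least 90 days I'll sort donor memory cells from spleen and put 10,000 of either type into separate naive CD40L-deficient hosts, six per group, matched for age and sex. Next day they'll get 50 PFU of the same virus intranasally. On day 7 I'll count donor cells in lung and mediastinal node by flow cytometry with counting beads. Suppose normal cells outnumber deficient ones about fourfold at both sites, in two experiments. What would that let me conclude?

In CD40L-deficient hosts, only normal donor cells can supply CD40L, and equal inputs make day 7 counts a measure of recall accumulation. Finding the gap in both node and lung argues against altered lung homing alone.

Could unequal viral clearance explain it? The deficient group would need to lose antigen sooner. Yet hosts and inoculum match, and so few donor cells should barely affect early replication. Later, the more numerous normal cells would, if anything, clear virus faster, narrowing the gap.

You can conclude that CD40L from CD8+ T cells themselves promotes their secondary expansion, about fourfold here, without host CD40L. It could act during priming, recall or both.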